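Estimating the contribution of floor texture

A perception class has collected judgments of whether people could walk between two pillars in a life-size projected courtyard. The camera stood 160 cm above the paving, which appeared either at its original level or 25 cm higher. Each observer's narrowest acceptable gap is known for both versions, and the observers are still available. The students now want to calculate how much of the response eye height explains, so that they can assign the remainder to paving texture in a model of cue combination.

In a pictured space, people may feel their eye level to be well above or below the vanishing point, and that level can climb when the ground is raised. The heights experienced here therefore need not be 160 and 135 cm. Using those figures could credit texture with an effect that belongs to shifting eye level.

Before fitting the model, show both courtyards again under the original viewing conditions, with the gap fixed. Have each observer set a horizontal line to apparent eye level eight times per scene, in random scene order, starting equally often high and low. Include a blank screen to expose general bias.

Measure h on the screen from that scene's pillar bases to the mean setting. With a vertical screen at distance d and pillars at simulated distance D, subjective eye height is H = hD/d.

Report critical gap divided by H beside critical gap divided by geometric height, and fit the model both ways. Evidence for subjective scaling is limited, so check whether either ratio stays constant within observers. Texture is one possible explanation for whatever remains.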